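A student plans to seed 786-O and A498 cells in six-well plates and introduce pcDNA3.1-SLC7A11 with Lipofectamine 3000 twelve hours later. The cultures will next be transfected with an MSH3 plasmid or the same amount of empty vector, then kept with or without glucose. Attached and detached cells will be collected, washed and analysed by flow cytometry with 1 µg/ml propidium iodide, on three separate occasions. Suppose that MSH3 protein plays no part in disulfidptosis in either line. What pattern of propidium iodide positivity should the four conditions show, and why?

Let's start with what SLC7A11 makes these cells do. They import large amounts of cystine and spend NADPH reducing it to cysteine. With glucose present, the pentose phosphate pathway replaces that NADPH. When we remove glucose while leaving cystine in the medium, NADPH runs down, disulfides accumulate and the actin network collapses. Eventually the membrane fails and propidium iodide enters. Since we collect the detached cells too, those deaths are counted.

We should ask whether the second transfection leaves the groups with different amounts of SLC7A11. An expressed MSH3 construct could compete for transcription and translation somewhat more than an empty vector does. However, both groups get the same SLC7A11 transfection first and the same DNA load afterwards, and the cells also have their own SLC7A11. To mimic a rescue, competition would have to cut cystine uptake enough to spare NADPH during starvation, and a modest dip in overexpression is unlikely to do that. Two rounds of lipofection may also kill some cells, but that adds a similar background to all four conditions.

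So in each line we expect low, similar positivity for empty vector and MSH3 with glucose, and clearly higher, similar positivity for both without glucose. The size and timing of the rise may differ between 786-O and A498. Glucose withdrawal drives the death of these SLC7A11-rich cells, and MSH3, having no role in it, should neither increase nor reduce it.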